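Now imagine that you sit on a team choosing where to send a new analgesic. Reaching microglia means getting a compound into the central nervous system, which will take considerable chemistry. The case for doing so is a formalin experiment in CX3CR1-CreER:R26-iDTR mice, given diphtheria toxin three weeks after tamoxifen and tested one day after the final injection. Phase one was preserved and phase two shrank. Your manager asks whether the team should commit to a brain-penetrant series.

The words "one day" should catch your attention. Dorsal root ganglion macrophages succumb to the toxin even after that three-week pause, so some of the benefit may come from cells outside the central nervous system. Preserving phase one settles nothing, because macrophage removal can preserve it too. Before committing, request formalin testing on the third day after dosing, when the ganglia are repopulated and spinal microglia remain sparse. This window is not firmly established, so require stained cord, ganglia and paw skin from those very mice, showing depletion in the cord only.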